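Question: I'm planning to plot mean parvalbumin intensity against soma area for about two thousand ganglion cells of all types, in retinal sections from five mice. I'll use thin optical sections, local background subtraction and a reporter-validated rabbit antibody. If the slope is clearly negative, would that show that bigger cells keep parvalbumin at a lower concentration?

Best answer: As you move along your size axis, cell identity changes too. Whenever a probe's efficiency varies with identity, it can create a trend that no amount of sampling removes.

Your slope could arise that way. Large ganglion cells can stain faintly with one parvalbumin antibody and brightly with another, though both pass reporter validation. Why, and which is accurate, remain unknown, so apparent dilution might just be weaker detection.

Correct labeling doesn't guarantee correct relative levels, so confirm the slope with a second antibody from another host, ideally against another epitope. Co-stain after titrating, with competition controls and a fluorophore swap. Normalize each channel to its field median and plot the log2 ratio of the two against area. That plot should be flat if they agree. Infer lower concentration only if both intensity slopes are negative across mice and differ little relative to their size. Otherwise, report a trend in labeling with that particular antibody.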